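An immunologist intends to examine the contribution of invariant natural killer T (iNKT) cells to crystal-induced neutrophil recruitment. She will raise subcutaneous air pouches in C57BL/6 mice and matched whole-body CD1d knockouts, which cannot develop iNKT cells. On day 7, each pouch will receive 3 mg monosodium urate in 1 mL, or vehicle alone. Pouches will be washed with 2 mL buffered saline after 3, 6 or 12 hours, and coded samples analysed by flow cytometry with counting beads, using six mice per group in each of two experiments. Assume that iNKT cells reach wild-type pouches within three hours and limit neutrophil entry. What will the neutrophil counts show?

The air pouch was developed in rodents as a stand-in for a synovial cavity. It relies on a vascularised lining of macrophages and fibroblasts that senses crystals and recruits cells into a washable space. A maintained seven-day pouch in a C57BL/6 mouse has those properties, and 3 mg of urate is a conventional stimulus. One possible weakness is that a newly formed cavity might lack iNKT cells during such a short response. Here they are assumed to arrive within three hours, so they can act during most of the influx, although their effect may be small at the first sampling.

The knockout comparison also relies on CD1d loss acting mainly through iNKT cells. These mice additionally lack type II NKT cells, and CD1d on their macrophages. To cancel the expected difference, those changes would have to reduce recruitment by as much as losing the iNKT brake increases it. The main urate response runs through NLRP3, IL-1β and neutrophil chemokines, none of which requires CD1d, so cancellation is unlikely. This limits how exclusively the result can be assigned to iNKT cells, which reconstitution could later address, but gives little reason to alter the prediction.

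Finally, neutrophils can aggregate around urate crystals and escape counting, compressing differences at high cell densities. Reversing the comparison would require much poorer recovery from the knockouts. With identical crystal doses and lavage, some underestimation at the later times is more plausible than loss of the effect.

Vehicle pouches should therefore contain few neutrophils in either genotype, while urate should produce a marked influx in both, with higher absolute counts in the CD1d knockouts. The gap may be modest at 3 hours and should be clearest at 6 to 12 hours. Its size cannot be predicted from the information given.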